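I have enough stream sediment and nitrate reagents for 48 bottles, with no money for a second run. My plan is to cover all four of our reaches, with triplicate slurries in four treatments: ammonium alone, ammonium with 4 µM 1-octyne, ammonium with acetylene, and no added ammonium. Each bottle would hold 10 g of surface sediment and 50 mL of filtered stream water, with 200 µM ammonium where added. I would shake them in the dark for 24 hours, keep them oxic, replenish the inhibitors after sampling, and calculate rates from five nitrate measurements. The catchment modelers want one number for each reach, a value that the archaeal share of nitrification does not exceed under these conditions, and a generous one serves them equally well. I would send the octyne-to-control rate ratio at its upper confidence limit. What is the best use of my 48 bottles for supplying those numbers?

Since the modelers want a ceiling, the errors that matter are those that push your ratio down. Most of octyne's weaknesses push it up. If it sorbs to sediment or escapes into the headspace, some bacteria keep working and get counted as archaea. Any comammox activity that survives does the same, as does an archaeal gain from reduced competition. All of these leave you with a generous but valid bound.

Octyne could lower the ratio by inhibiting archaea too, but that is mainly a concern at concentrations well above 4 µM dissolved, so replacing only what sampling removes should keep the risk small. It is also a potential food for heterotrophs that take up nitrate. However, 4 µM supplies only 32 µM carbon, and those cells have 200 µM ammonium to use first, so I would dismiss that.

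Nitrate loss deserves more thought, because even a shaken, oxic slurry can denitrify inside aggregates. Suppose total production is 10 units, archaeal production is 4, and every bottle loses 2. You would measure 2 over 8, or 25%, when the truth is 40%. Your acetylene bottles protect you here, since they show what nitrate does with ammonia oxidation stopped. Acetylene also blocks nitrous oxide reduction, but that lies downstream of nitrate consumption. If it feeds some extra nitrate removal, the correction becomes too large and raises the ratio, which is again safe.

The bottles without added ammonium tell you how much the amendment stimulates nitrification. That is interesting, but it enters nowhere in a ceiling for these amended conditions. Meanwhile, triplicates leave you with a shaky variance estimate and little protection against losing a bottle.

I would move those twelve bottles into the other treatments, giving four reaches, three treatments and four replicates. Subtract the acetylene slope, keeping its sign, from both the octyne and control slopes, and send the upper confidence limit of that ratio, treating each bottle as one replicate. If a reach's control rate cannot be distinguished from its acetylene rate, send 100%. I am fairly confident these will be sound ceilings for your incubation conditions, so go ahead.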